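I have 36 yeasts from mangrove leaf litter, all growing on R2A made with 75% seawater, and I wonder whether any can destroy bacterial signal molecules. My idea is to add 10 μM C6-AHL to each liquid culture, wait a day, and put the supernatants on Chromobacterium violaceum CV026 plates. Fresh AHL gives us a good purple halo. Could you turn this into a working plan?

Grow the yeasts in R2A, but expose them to AHL in phosphate-buffered saline (PBS). Seawater R2A alone can abolish the halo within a day, making every yeast look active. The cause is unsettled, so buffering the medium may not help.

First confirm that AHL incubated in cell-free PBS still gives a strong halo. Then pellet 0.5 mL of each turbid culture, remove all the medium, wash once with PBS, and resuspend in 0.5 mL of PBS containing 10 μM C6-AHL. Shake at 30°C for up to 24 hours alongside cell-free PBS with and without AHL. Check that the final pH is below 7.5, since alkalinity inactivates AHL.

Load equal supernatant volumes into wells in CV026 overlay plates and read after 24 hours at 30°C. Count weakened halos only if the incubated AHL control is clearly purple. Retest hits with boiled cells, where continued loss suggests adsorption or heat-stable activity, and confirm depletion by mass spectrometry. Negatives remain uncertain because washing removes secreted enzymes and PBS may stress marine yeasts.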